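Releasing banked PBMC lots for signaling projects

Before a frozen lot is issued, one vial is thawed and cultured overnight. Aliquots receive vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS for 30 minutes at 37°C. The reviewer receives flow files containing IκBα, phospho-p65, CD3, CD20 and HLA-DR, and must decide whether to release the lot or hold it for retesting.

1. Require essentially the whole T cell population to shift with PMA, and require the same of B cells. Protein kinase C activation is sufficient for this early NF-κB response. A lenient T cell limit, chosen because ionomycin is absent, could pass a faulty run or a poor lot.
2. Judge movement against the same lineage in vehicle. IκBα should fall while phospho-p65 rises. Inspect overlays, since a fully responding peak can overlap its baseline.
3. Hold the lot if a substantial T cell peak stays behind. Check the PMA stock, bath temperature and fixation, then repeat, because a handling fault can resemble poor cells.
4. Assess monocytes, approximated as HLA-DR-positive cells lacking CD3 and CD20, in the LPS tube. They should respond strongly there while lymphocytes stay put. Demanding a robust monocyte shift with PMA would reject good material.
5. Set numerical limits using local lots of known quality. The expected patterns have support from only a few donors, and shift sizes depend on your staining.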